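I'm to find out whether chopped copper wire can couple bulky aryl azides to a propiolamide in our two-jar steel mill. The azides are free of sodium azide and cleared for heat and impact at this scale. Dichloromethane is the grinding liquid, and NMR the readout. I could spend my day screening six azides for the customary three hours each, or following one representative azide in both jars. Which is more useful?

Anyone would ask about grinding azides, but their purity and stability have already been addressed.

What bothers me is scoring difficult cases once, at a time chosen for ordinary ones. Whatever is merely late gets entered as a failure. Prion-infected brain slices from normal mice are like this: they look undamaged at an endpoint adapted from faster, engineered tissue, yet lose neurons weeks afterwards.

My hindered azides could be those normal slices. Six poor yields would feel like a strong case against wire, while all six might reflect the same premature stop.

There's also something I couldn't get from the analogy. On copper mesh, sodium ascorbate can about triple a bulky pair's early yield, despite the copper being metallic, and eight hours with it can bring most of the alkyne through. The evidence is slim and wire may differ, so I'll test it on one azide. One jar gets one equivalent of ascorbate and the other none. I'll mill at 30 Hz and measure both against an internal standard at three, six and eight hours.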